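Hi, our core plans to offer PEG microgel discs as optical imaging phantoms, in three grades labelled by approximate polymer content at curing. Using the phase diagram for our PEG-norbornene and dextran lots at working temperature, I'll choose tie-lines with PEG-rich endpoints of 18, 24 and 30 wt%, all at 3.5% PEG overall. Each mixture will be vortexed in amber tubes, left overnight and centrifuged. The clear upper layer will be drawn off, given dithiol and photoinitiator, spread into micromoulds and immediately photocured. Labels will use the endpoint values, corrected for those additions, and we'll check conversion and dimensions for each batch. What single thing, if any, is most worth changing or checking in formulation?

Let's start with what changes across the grades. With overall PEG fixed at 3.5%, we reach longer tie-lines by adding more dextran, which draws water out of the PEG-rich phase. Mass balance caps that phase at about 19%, 15% and 12% of the mixture for the three endpoints. We therefore harvest less at the highest grade, but its composition is still set by the tie-line, and micromoulds need little material.

More dextran also means a more viscous lower phase, so we might worry about incomplete separation. However, vortexing gives short diffusion distances, standing overnight allows equilibration, and centrifugation separates phases with a useful density difference. Drawing off a clear upper layer leaves little room for entrained droplets. Could dissolved dextran rise with grade and spoil the labels or optics? We are adding more overall, but its concentration in the PEG-rich phase generally falls as tie-lines lengthen, and should be small at all three endpoints. The diagram also applies to our own lots at working temperature, which covers the main reasons those endpoints might shift.

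Next we follow the layer into the mould. The richer grades need more dithiol at a given stoichiometry, so dilution can differ, but the labels already correct for the additions. Because those go in after separation, they cannot be lost unequally into the dextran phase. There is no initiator present overnight, the tubes are amber, and immediate curing limits evaporation from the spread liquid.

Finally, the grades may cure and swell differently. We check conversion and dimensions for every batch, and subsequent swelling cannot invalidate a label that specifies approximate polymer content at curing.

None of these poses an appreciable risk to the grades as described, so we can go ahead with the formulation and checks as planned.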